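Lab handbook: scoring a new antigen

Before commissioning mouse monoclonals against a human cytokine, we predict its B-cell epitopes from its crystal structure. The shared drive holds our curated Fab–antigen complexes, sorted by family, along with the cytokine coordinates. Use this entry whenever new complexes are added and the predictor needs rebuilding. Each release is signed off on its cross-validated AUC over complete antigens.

1. Mark training residues within 4 Å of the Fab as epitope, since these approximate its contacts.
2. Keep all remaining residues as background, including the core. An accessibility cutoff strips out surface-versus-core composition, a major source of whole-antigen AUC.
3. Add pseudocounts to stabilise rare amino acids, then compute log(p_epitope/p_background) for each type.
4. Sum these within about 22 Å, favouring closer residues, to capture regional composition.
5. Treat exposure as a small supplement, because it cannot fully replace what filtering removes.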